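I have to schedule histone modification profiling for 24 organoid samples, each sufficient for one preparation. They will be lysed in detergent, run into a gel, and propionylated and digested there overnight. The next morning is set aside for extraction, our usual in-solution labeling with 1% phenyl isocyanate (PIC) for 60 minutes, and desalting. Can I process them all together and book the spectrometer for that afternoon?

This timetable assumes that a step will behave as usual although what feeds into it has changed. A new preparation can bring along material that hinders a reaction, and with a single batch I would learn that only after spending every sample.

The change here is digestion in a gel. Whether gel carryover really consumes PIC is unknown, but the resulting division of signal between labeled and unlabeled peptides would weaken all 24 profiles. I could lose the rare marks with nothing left for a repeat.

Our solution conditions under-label gel extracts, and simply stretching the incubation slot isn't a demonstrated cure. I'll allow time in the hood to make fresh 5% (v/v) PIC in acetonitrile, add 3 µl per 10 µl of buffered peptides, and incubate for 90 minutes at 37 °C. As this is one laboratory's starting point, I'll first book a short run for expendable cells prepared identically, with PIC searched as variable. The main booking can follow once that shows little unlabeled signal.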